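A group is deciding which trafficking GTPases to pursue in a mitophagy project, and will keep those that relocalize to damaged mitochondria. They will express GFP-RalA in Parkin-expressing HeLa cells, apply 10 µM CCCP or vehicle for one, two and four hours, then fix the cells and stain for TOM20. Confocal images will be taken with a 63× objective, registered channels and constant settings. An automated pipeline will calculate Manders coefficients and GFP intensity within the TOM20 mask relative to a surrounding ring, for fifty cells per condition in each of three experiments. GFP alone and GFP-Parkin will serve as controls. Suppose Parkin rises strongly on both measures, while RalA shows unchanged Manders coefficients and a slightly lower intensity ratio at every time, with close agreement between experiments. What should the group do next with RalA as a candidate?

Parkin's strong rise tells me that the CCCP worked and that the pipeline detects a protein coating the outer mitochondrial membrane. Parkin also promotes TOM20 degradation, which could remove the most damaged mitochondria from the mask, but that is a weak explanation for a result already present at one hour, with a mask that still captures Parkin. Registered channels and close agreement between experiments make misalignment and noise unlikely too.

Why, then, does the RalA ratio fall? A protein indifferent to mitochondria should give a roughly constant value. A lower one means less signal inside the mask, more in the ring, or both. RalA is a lipid-anchored protein of the plasma membrane and vesicles, so it could reach a damaged mitochondrion on a separate membrane that docks beside it or wraps around it. With confocal resolution of roughly 250 nanometres, signal a few hundred nanometres beyond the TOM20 edge would fall mostly in the ring.

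In that case, the pipeline would count recruited RalA as background. Overlap with TOM20 would barely change, leaving the Manders coefficients flat, while a few bright patches averaged over the ring would lower the ratio slightly. That matches the result, and the group would be discarding a trafficking protein for behaving like one. Parkin cannot exclude this possibility, because it binds the mitochondrial surface itself.

There is also a duller explanation. Damaged mitochondria fragment and gather near the nucleus, where the ring may take in RalA-bearing endosomes that never moved. GFP alone helps to account for changes in cell thickness, but it does not mark those membranes. I cannot tell from the two summary measures which explanation is right, and I would not claim recruitment yet.

I would keep RalA provisionally and reanalyse the existing images, plotting GFP intensity against distance from the TOM20 edge alongside the vehicle and GFP controls. I would examine isolated peripheral mitochondria separately, to avoid perinuclear crowding. A CCCP-dependent peak just outside their edges would earn RalA its place, and without one I would drop it.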